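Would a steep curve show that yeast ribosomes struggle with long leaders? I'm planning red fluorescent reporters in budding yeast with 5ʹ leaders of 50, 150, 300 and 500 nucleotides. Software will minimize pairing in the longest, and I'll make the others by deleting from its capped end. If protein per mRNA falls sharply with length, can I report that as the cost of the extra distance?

You could end up charging distance for a loss that depends on sequence design. Across 50 to 500 nucleotides, predicted unstructured leaders reduce translation in budding yeast reporters about eightfold or just twofold. The twofold decline comes with known repressive cytosine-rich motifs excluded and the cap end held constant. Accumulating motifs are the likely reason for the steep version, but changing the sequence beside the cap could also explain it.

Rebuild to cover both. Keep one opening 50-nucleotide segment, add to its 3ʹ end in 50-nucleotide increments, and preserve the start codon context. Screen out the motifs and upstream start codons, including across joins, and check folding in each complete mRNA. Track motifs and base composition by length, including adenine-rich tracts, which can boost translation slightly.

Then design a second motif-free 500-nucleotide leader from scratch, retaining only the opening segment and start codon context. Different protein per mRNA means you should redesign and repeat. If the outputs match, vary any shared compositional bias at that length, and report a length effect only if the loss persists.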